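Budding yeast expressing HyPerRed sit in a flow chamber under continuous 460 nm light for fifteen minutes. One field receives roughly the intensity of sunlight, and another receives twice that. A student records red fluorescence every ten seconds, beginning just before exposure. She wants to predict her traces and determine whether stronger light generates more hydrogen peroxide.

**1. How should she sketch fluorescence relative to its starting value?**

Both curves should linger at 1.0 for around two minutes and then descend, with the double-intensity curve steeper and lower despite its greater peroxide production. Oxidation offers about twofold brightening at most, whereas bleaching by blue light keeps accumulating. The plateau's length is not well established, so she should measure it.

**2. What reveals peroxide in a falling trace?**

The sensor fades less than its peroxide-insensitive C199S variant. She must image that variant with identical settings and timing at both intensities. A curve fitted to the sensor's own decline cannot substitute, because it would absorb the peroxide response.

**3. What should she calculate?**

She first divides each cell's median fluorescence by its pre-exposure value, giving f, and then computes R(t) = f_sensor(t)/mean[f_C199S(t)] at matching times and intensities. Hypothetically, 0.65 against 0.50 gives R = 1.3 despite a 35% raw loss. R should climb further under stronger light. It measures relative change and assumes that both probes bleach alike.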